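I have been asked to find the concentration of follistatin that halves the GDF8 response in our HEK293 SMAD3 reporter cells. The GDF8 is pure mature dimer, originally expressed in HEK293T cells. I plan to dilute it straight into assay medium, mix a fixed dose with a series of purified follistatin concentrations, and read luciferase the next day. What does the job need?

My first thought is whether all the induced light will belong to GDF8. I remember that partially purified, serum-free HEK293T medium stimulates these reporters once it has been acid-treated, even if the cells carried empty vector. That matters when someone uses acid to release GDF8 from its latent complex and then credits the ligand with everything.

My material is already mature and pure, though, and it goes onto the cells without activation. The producer line is the same, but I have neither a partially purified medium fraction nor an acid treatment. Whatever causes that background, the conditions for it are missing, and I can read the response directly.

I'll use a GDF8 dose below saturation and plate the follistatin series in replicate, with the ordinary vehicle and GDF8-only wells. After 18–24 hours, I'll calculate percent response as 100 × (test − vehicle)/(GDF8 alone − vehicle). Then I'll fit a four-parameter logistic curve and report the half-inhibitory concentration together with the GDF8 dose. I'm going ahead with the plate as planned.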